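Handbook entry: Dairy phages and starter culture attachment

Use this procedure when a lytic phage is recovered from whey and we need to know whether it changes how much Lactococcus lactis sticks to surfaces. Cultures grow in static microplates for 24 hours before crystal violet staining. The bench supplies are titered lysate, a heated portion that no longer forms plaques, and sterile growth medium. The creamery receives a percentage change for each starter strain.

1. Seed 200 µL of culture per well. Add 10 µL of live lysate (P), identically diluted heated lysate (H), or plain medium (U). Matching volumes keeps dilution equal.
2. Include all three groups for every strain and addition time, because either can alter the response.
3. Read OD600 before staining, since phage can kill suspended cells while attachment rises.
4. Using each experiment's blank-corrected means, report 100 × (P − U) / U. **Always divide by the medium wells.** Lysate that forms no plaques may still promote biofilm, and a raised baseline shrinks real gains, inflates losses, and can turn a gain into an apparent loss.
5. Report 100 × (H − U) / U on its own line, because heated lysate is a treatment too.
6. Record H/U for each starter. Findings elsewhere are mixed and may not apply to Lactococcus. A value close to one means either baseline would serve.
7. Keep P versus H as a secondary comparison. It shows whether heating alters the lysate's effect, but it cannot cleanly isolate infection.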